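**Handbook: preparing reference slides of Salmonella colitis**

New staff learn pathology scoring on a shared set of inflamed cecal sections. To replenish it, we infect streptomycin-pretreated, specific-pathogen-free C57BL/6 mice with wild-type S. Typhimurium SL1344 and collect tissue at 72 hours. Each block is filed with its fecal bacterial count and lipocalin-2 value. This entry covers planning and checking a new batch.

1. Review the strain and endpoint, because they determine whether streptomycin is adequate. It can leave mice colonized but scarcely inflamed on day one with SPI-2-deficient strains, for which ampicillin is more reliable if the strain is resistant. Here the strain is wild type and has three days to act. Any early lag is already closing by about 24 hours, so keep streptomycin.
2. Give the usual 25 mg streptomycin by oral gavage. This lowers colonization resistance, and SL1344 tolerates the residual drug.
3. Collect baseline feces 24 hours later, then infect orally with 5 × 10^7 CFU. The baseline shows whether any animal was already inflamed.
4. Monitor the mice against the approved humane endpoints, because wild-type infection spreads systemically in this background.
5. At 72 hours, collect feces and fix the cecum. Confirm colonization, lipocalin-2 above 200 ng/g and visible pathology, since trainees need unambiguous examples.
6. Record the pretreatment on each block, so that later users compare only material prepared in the same way.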